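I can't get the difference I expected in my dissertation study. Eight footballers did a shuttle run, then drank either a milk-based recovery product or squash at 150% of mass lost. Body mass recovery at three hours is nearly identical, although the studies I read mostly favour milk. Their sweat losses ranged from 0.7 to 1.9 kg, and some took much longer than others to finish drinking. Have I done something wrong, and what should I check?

Probably not. My best bet is that variation between eight players is hiding a modest effect. Milk's advantage is usually a few hundred millilitres, which is easily lost when intakes range from about 1.05 to 2.85 litres.

Start with cumulative urine output, if you collected it, and calculate retention as intake minus urine, divided by intake. If everyone tried both drinks, plot each player's difference and report the mean with its 95% confidence interval. A wide interval means the result is inconclusive, and two groups of four would almost guarantee that.

Next, check timing. Slow drinking improves retention and delays urine output, so see whether squash took longer and when your clock started. Three hours may also be early, as the difference can take four or five to develop.

Then check the weighings. An unemptied bladder or damp kit can hide the whole effect. Mass change should match intake minus urine, less roughly 30 to 50 g an hour, so look into any large mismatch.

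Ask privately about bowel movements too. Concentrated milk drinks can be poorly absorbed after hard exercise, even without known lactose intolerance, and loose stools could cancel the urine saving. Your scale would register that loss, but the formula counts it as retained, so treat its result as an upper bound.

If you can repeat it, use a crossover a week apart, standardise breakfast and prior fluids, give four equal portions over an hour, collect urine hourly for four hours, and weigh any stools. Otherwise, write it up with these limitations and keep the slow drinkers in. A well-analysed null result makes a perfectly good dissertation.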